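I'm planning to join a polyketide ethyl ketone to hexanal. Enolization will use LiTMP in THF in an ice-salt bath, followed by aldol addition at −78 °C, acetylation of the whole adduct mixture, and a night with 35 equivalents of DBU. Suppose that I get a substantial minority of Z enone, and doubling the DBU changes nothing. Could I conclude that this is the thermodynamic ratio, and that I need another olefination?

Best answer: You would be inferring equilibrium from a ratio that resists changes to the last step. A ratio inherited from the starting mixture can be just as stubborn, because each component gives its own share of each product however much reagent is present.

Both your eliminations would start from adducts of the same ice-salt enolization. That treatment probably affects which aldol diastereomers form, and hence how much Z they deliver. You could mistake the result for a limit of the molecule and abandon a good route.

So the conclusion would not follow. In this sequence, alkene geometry can depend on how warm the enolate gets. Above −30 °C, about 3:1 E/Z is a reasonable expectation, whereas stopping at −50 °C gives excellent E selectivity, although the known scope is small.

Make a fresh batch with 2 equivalents of LiTMP, allowing 30 minutes at −78 °C and 20 at an internal −50 °C before recooling. Keep everything downstream identical and integrate the crude enone's β-vinyl protons. A higher E fraction would rule out your equilibrium explanation.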